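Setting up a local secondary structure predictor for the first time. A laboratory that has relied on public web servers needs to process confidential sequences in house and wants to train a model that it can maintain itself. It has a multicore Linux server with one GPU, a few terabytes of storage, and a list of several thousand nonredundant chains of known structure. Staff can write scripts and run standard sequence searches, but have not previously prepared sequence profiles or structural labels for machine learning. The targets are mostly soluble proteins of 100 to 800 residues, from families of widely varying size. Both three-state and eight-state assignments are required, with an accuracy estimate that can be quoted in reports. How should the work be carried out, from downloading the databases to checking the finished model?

I would train a small neural network on PSI-BLAST profiles with DSSP labels. Install BLAST+, MMseqs2, mkdssp and PyTorch, download UniRef90 and your chains' mmCIF files, and format the database with makeblastdb. Freeze these versions for both training and prediction.

Run psiblast with `-num_iterations 2 -inclusion_ethresh 0.001 -num_alignments 5000 -save_each_pssm -save_pssm_after_last_round -out_ascii_pssm chain.pssm`. Keep both profiles, reusing the first if a search converges early. Later rounds recruit distant relatives whose local structure can differ. Time twenty chains first, because searches can take days to weeks overall. UniRef50 is faster, while locally computed ProtT5 embeddings avoid searches and often do better on small families.

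Align DSSP output to each full sequence, masking unresolved residues. Treat blanks and the newer P state as coil to get eight states, then map H, G and I to helix, E and B to strand, and the rest to coil.

Split 80/10/10 by clusters at 25 to 30% identity, keeping CATH superfamilies together. Feed both profiles' raw log-odds scores (40 per residue) and one-hot residues into a two-layer bidirectional LSTM with 256 units and separate three-state and eight-state outputs. Use Adam at 0.001, dropout around 0.3, and early stopping on validation loss. Early rounds and raw scores are not always best, so check a third round and sigmoid scaling on validation data.

Evaluate the test set once, quoting Q3, Q8 and segment overlap with confidence intervals bootstrapped over chains, also broken down by alignment depth. Expect roughly 80 to 84% Q3 and 68 to 72% Q8. Much higher suggests leakage, and much lower suggests misaligned labels.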